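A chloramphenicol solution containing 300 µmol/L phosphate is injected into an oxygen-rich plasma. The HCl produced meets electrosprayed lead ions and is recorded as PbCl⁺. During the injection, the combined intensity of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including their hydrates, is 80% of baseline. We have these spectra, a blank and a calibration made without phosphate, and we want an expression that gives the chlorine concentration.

Each reagent ion contributes signal in proportion to its abundance and reactivity. A clean standard therefore gives I₀ = kRC, where R is total reagent intensity, k is average reactivity and C is chlorine concentration.

Phosphoric acid leaves a fraction f of those ions intact and converts the remainder, chiefly to PbH₂PO₄⁺. If that product were inert, the signal would be fI₀. However, lead is selective for chloride, as its aqueous formation constants suggest, and HCl probably displaces phosphoric acid from the product. Giving the converted ions a relative reactivity α yields:

I ≈ kRC[f + α(1 − f)]

S = I/I₀ ≈ f + α(1 − f)

Thus 1 − S ≈ (1 − α)(1 − f). With α near 0.7, depletion overstates signal loss roughly threefold. Here S would be about 0.94, so dividing by 0.80 would inflate chlorine by nearly a fifth.

Measure S at fixed chlorine and several phosphate levels, fit α, and calculate C = I/(kRS), using blank-subtracted signals and the clean calibration slope kR. The exchange is inferred and the model unvalidated, so check spike recovery and refit for each setup and matrix.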